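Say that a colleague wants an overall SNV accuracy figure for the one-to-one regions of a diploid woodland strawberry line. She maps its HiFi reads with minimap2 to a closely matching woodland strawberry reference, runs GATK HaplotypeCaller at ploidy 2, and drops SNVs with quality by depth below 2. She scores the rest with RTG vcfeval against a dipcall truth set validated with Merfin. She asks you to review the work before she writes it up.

Her approach is sound. What a reviewer should consider with this kind of benchmark is whether the sample carries much sequence that has no one-to-one match in the reference. When it does, as when one maize line is mapped to another, reads from that sequence settle inside the scored regions and produce false SNVs. A mask cannot keep them out. That is the setting for simulating reads from the assembly, filtering them by origin and seeing whether precision returns.

Her sample is diploid woodland strawberry on a close reference, where ordinary minimap2 mapping and masking serve well for SNVs. The occasional false cluster is already counted in the overall figure she wants, so she needs no simulation.

She also has no reason to change aligners. Winnowmap2 is comparable in diploid humans, but its small-variant F1 against minimap2-built truth is lower for strawberry, potato and maize as a group.

She should write up the analysis as it stands, giving precision P, recall R and F1 = 2PR/(P+R) for SNVs in the one-to-one regions.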